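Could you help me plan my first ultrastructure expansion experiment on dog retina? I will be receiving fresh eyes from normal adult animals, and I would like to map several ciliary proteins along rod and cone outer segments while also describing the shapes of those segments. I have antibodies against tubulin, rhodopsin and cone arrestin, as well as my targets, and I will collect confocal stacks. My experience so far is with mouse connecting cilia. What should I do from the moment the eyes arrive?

Adult dog outer segments come out of expansion severely damaged and swollen in patches when the tissue has had only the 15 minutes in 4% paraformaldehyde (PFA) used for mouse cilia. Longer fixation preserves both rods and cones visibly better, so build an extra day into your schedule.

1. Prepare the eyecup, leaving the retina attached, and give it 3 hours in 4% PFA.
2. Transfer it to 2% PFA for 24 hours. These times work, although the shortest sufficient exposure has yet to be pinned down.
3. Now cut your 5 mm punches and separate the retina from the pigment epithelium. Do not move this step earlier. The membranes might tear during dissection, or they might give way in the gel, and fixing completely beforehand allows for either.
4. Take the punches into your normal gel procedure without freezing them. You can denature for 90 minutes at 95°C.
5. Stain, expand and measure the gel. You should still get about a fourfold increase, and centrin and CEP290 retain their positions relative to the axoneme.
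6. Assess preservation from the rod and cone outlines, using rhodopsin and cone arrestin. The connecting cilium and basal body have normal widths even when the outer segment above them is ruined, so your familiar mouse landmarks could mislead you.

Try each target antibody early. Many ciliary antibodies label long-fixed tissue, but some are faint or fail, and you cannot assume equal brightness across schedules. If one is dim, test intermediate fixation times and examine shape again at each. Also be aware that rod calyceal actin becomes undetectable after expansion even with this preparation, while cone calyceal actin survives. Use unexpanded sections if you need it in rods.

Have both fixatives ready on delivery day, and schedule the peeling for 27 hours after fixation begins.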